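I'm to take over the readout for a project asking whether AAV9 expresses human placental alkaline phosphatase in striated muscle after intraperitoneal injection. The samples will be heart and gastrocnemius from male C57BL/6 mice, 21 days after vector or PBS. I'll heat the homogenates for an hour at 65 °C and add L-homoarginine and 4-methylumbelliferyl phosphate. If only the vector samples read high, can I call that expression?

What would make me doubt it? Kidney would, since in these mice it reads high in this assay even without vector, and I'd need it to beat vehicle kidney and pass a separate test for reporter. But my tubes will hold heart and skeletal muscle. Neither has comparable background, and low PBS readings would show the suppression doing its job. I have no reason to add staining for this question. I'll subtract the blank, convert slopes using the standards, normalize to protein and report the activity as reporter expression.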